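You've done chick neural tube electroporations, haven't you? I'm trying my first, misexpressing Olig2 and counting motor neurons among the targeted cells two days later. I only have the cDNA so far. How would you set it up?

I haven't done them myself, but I'd clone Olig2 into a CAG vector with IRES nuclear GFP, such as pCIG. Nuclear GFP makes targeted cells easy to score against nuclear motor neuron markers. Use empty vector as your control. If your cDNA is already in an expression vector, co-electroporating a GFP plasmid at 3:1 is quicker, though overlap is imperfect.

Inject endotoxin-free DNA at 1 to 2 µg/µl with Fast Green into the lumen at HH11 to 13. With electrodes 4 mm apart, start with five 50 ms pulses at 20 to 25 V. The side facing the positive electrode takes up the DNA. Add Ringer's with antibiotics, seal well and return to 38°C. Practice with GFP alone, then allow about 20 eggs per construct to get six good embryos.

At 48 hours, fix in cold 4% PFA for one to two hours, cryosection, and stain for GFP, MNR2/HB9 and Isl1/2. Isl1 alone also labels dorsal dI3 interneurons. Confirm Olig2 on adjacent sections.

Score the motor neuron fraction of GFP cells in about five sections per embryo at matched axial levels, treating each embryo as one replicate. Count inside and dorsal to the normal motor domain separately. Sustained Olig2 can hold cells as progenitors, so if induction is weak, try adding Ngn2, with an Ngn2-only control.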